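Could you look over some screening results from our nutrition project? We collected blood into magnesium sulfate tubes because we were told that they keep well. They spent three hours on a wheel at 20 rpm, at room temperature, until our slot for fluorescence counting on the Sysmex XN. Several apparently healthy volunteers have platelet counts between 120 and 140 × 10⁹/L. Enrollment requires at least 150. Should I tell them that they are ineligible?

Please redraw before excluding anyone. Magnesium sulfate preserves counts while standing still, but three hours on a wheel hides about a third of the platelets in clumps, much as in rotated citrate. Divide each result by 0.67: your volunteers probably started near 180–210. Keep the measured values on record and mark these estimates as rough, since people differ considerably. Decide eligibility from fresh, promptly counted EDTA samples, which tolerate mixing well. For anyone whose platelets clump in EDTA, keep magnesium sulfate tubes upright, inverting only at collection and just before counting.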